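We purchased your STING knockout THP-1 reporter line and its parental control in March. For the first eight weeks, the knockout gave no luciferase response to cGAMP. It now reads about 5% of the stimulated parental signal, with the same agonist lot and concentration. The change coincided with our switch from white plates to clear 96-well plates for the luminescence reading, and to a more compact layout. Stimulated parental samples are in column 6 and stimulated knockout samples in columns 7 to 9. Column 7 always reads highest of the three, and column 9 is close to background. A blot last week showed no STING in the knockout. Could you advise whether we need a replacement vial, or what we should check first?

You are unlikely to need a replacement vial. The pattern strongly suggests that light from the parental wells in column 6 is reaching the neighboring wells through the clear plastic. The signal appeared with the plate change, fades with distance from column 6, and comes from cells with no detectable STING. A true recovery of function should affect columns 7 to 9 about equally.

We suggest checking in this order:

1. Repeat the reading in solid, opaque white plates, keeping the same cGAMP lot and concentration. Leave at least one empty column between parental and knockout samples, and include unstimulated cells of both lines and medium-only blanks. You can still culture in clear plates and transfer samples for reading. The stimulated knockout should match its unstimulated control.

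2. To confirm the cause, put a stimulated parental sample in column 6 of a clear plate, with only medium and detection reagent in columns 7 to 9. The same gradient without any knockout sample demonstrates optical crosstalk. If your reporter is secreted and you have saved supernatants, you can do both checks today.

3. If the gradient persists in white plates, check for liquid carryover. Use fresh tips, pipette knockout samples first, and confirm that the reader's plate definition and read height are correct. Reading the knockout on its own plate removes any contribution from bright neighbors.

It is also worth including a well of each line treated with type I interferon, around 1,000 U/mL, if yours is the interferon pathway reporter. This bypasses STING and confirms that a silent knockout still has a working reporter.

If the knockout still responds reproducibly to cGAMP on its own white plate, a small admixture of parental cells is possible, as a blot could miss it. In that case, thaw your earliest frozen stock and retest. Should that also respond, send us the lot number, passage number, plate map and raw readings so we can look into a replacement.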